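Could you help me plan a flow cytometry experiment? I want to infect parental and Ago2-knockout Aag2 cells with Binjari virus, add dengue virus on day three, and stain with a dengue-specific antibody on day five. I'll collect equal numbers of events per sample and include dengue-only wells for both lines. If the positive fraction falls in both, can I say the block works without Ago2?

First measure what Binjari alone does to each line, using microscopy and MTT on days three and five against uninfected controls, in triplicate. Acute infection leaves this knockout with under half its normal viability. Injured cells may support dengue poorly, hiding the loss of an Ago2-dependent block, and neither equal event counts nor dengue-only wells reveal that injury.

Interpret the knockout only if both lines remain similarly healthy until staining, including after double infection, and contain similar amounts of Binjari. Failing that, quantify exclusion in the parental cells and call Ago2's involvement undetermined.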